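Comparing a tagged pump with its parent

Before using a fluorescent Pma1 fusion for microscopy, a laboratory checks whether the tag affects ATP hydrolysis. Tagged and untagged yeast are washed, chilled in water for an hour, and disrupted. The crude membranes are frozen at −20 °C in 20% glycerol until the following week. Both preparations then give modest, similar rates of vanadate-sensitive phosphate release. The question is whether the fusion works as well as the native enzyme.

Agreement between these samples says little, because neither may have measurable pump activity. Depriving cells of glucose cuts Pma1 activity about fivefold, and storing membranes frozen cuts it about twofold again, even in glycerol. Other ATPases, sensitive to both vanadate and oligomycin, can then supply the entire signal in both strains.

The essential remedy is to repeat the comparison with unstarved cells and membranes made on the day of assay. Measure replicate rates without inhibitor, with 400 µM vanadate and, separately, with 40 µM oligomycin. Take the activity removed by vanadate and subtract the activity removed by oligomycin. The difference estimates Pma1, unless an oligomycin-resistant transporter variant is present. Judge the tag only once the fresh untagged control gives a corrected signal well above replicate scatter. Extending the incubation of the old samples is a poor substitute, since background accumulates as well.

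The size of these losses is known only for a narrow range of conditions. Purified membranes, storage at −80 °C or an assay near pH 6 may give more activity. Test a split preparation, fresh and thawed, before relying on storage.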